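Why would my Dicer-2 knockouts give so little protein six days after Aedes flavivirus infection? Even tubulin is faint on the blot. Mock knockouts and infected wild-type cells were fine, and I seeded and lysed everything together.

Most likely the virus is killing your knockouts or stopping their growth, so there are fewer cells to lyse. Without Dicer-2, they lose antiviral RNAi, and a normally harmless flavivirus can reach damaging levels. Healthy mock knockouts and infected wild-type cells fit that well, and equal seeding doesn't guarantee equal numbers six days later.

The infected cells could also be alive but loosely attached, and lost when you wash before lysis. Translational shutoff is less likely to explain it alone, because tubulin is fairly long-lived.

Start with a Ponceau stain of the membrane and a BCA assay on leftover lysate. If all protein is low, suspect cell loss. Then repeat with harvests on days two, three, four and six, photographing the wells, counting attached and floating cells with trypan blue, and measuring viral RNA. Many dead cells indicate killing, while fewer but viable cells suggest arrest.

For the blot, harvest before the decline or try tenfold and hundredfold less virus. Pellet the floating cells with the rest, lyse in a smaller volume with protease inhibitors, and load equal total protein. If you need day six, pool several wells.

This could be a real phenotype worth reporting, so check it in a second knockout clone or by restoring Dicer-2.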